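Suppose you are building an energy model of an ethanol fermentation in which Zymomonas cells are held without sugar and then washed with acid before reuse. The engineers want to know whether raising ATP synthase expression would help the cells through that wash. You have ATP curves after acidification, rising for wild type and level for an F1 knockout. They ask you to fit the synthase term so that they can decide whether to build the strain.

A level ATP curve can come from cells that have lost more than their synthase. Starved F1 knockouts can struggle to make ATP even from sugar. Meanwhile, an FO knockout that handles sugar well can show a smaller but real rise with acid. Fit your term to the gap between your two curves, and you may send the engineers after ATP that never required the intact enzyme. The evidence here is thin and neither behavior is explained, so check your own strains.

Start with wild type and both knockouts. This organism is polyploid, so verify that the wild-type alleles are gone. Grow everything near pH 6 with equal aeration, because the mutants are acid-sensitive and require oxygen. Then give them roughly three hours without food at 30 °C, in 100 mM potassium phosphate at pH 6.9 plus 2 mM magnesium sulfate.

Now comes the step that matters most. Divide every batch three ways in 10 mM phosphate. One tube gets enough HCl, by prior titration, to fall 3.5 pH units. One gets a mock addition. And one gets 5 mM glucose, which asks whether these very cells can still make ATP another way.

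Record absolute ATP per biomass as well as fold change. Take the rise since time zero, remove the mock's rise, and call that R. Does a mutant fall well short of wild type on glucose? Then you may not subtract it. Does it keep up? Then wild-type R minus mutant R, after acid, is your provisional model input. List that mutant's own rise as unexplained. If neither keeps up, leave the term undetermined.

Finally, cross-check hydrolysis in washed membranes, including wild type exposed to 100 µM DCCD for 30 minutes. Active F1 can survive without FO, but splitting ATP does not demonstrate making it. And tell the engineers that none of this establishes oxidative phosphorylation during growth.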